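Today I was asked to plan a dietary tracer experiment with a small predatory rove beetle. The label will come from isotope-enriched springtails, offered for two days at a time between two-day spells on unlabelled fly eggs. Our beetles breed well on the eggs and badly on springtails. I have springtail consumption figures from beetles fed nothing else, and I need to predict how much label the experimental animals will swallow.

Label only enters when a springtail is eaten, and beetles full of eggs may simply coast until eggs return. Halving the intake of underfed, springtail-only beetles could overstate ingestion about threefold.

I will provisionally allow 0.3 of their feeding rate for half the time, giving 15% of their intake, and likewise of label if prey are eaten equally completely. That factor comes from sparse evidence in predatory bugs, so before fixing the enrichment I will count springtails removed across several cycles, subtracting losses from dishes without beetles.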